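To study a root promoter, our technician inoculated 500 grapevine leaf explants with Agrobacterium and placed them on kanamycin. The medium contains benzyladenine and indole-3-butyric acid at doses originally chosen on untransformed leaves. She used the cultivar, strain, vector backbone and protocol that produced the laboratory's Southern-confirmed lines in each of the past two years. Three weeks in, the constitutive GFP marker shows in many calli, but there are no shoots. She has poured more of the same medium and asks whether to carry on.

This cultivar has already produced confirmed transgenic lines on this medium, under the same infection and selection conditions. She is right to carry on.

A recipe chosen on untransformed leaves becomes suspect when it has never been shown to regenerate infected cells under selection, especially if fluorescent callus persists through the whole culture period without shoots. That calls for comparing different auxins at closely spaced doses on inoculated tissue. Here the earlier lines have settled the question, and such a screen would spend months and many explants for little gain. Three weeks is also too early to worry, because buds can take about six weeks to form.

She should transfer to fresh selective medium every two weeks, follow her usual lighting schedule and check that kanamycin suppresses the uninoculated controls. As fluorescent shoots appear, she should record their source explants so that each event is counted once, then root them under selection. Transgene PCR, a negative vir PCR and Southern blotting will establish which plants can go into the promoter work.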